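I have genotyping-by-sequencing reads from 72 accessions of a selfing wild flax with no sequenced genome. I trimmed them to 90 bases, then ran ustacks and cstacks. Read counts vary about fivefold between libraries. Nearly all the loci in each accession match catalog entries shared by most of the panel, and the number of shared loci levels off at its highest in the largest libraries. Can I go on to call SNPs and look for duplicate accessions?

Your largest libraries keep the most shared loci, and few loci go unshared. That is how a healthy catalog behaves. On some datasets, cstacks silently drops most shared tags, particularly well-covered ones, so the yield falls as reads increase. The remedy then is to pool sample-labelled consensus sequences and merge them with `ustacks -m 1`. Your loci are already accounted for, so rebuilding has almost nothing to recover. Keep the catalog, finish the standard Stacks pipeline with your usual depth and missingness filters, and compare pairwise genotypes to find the duplicates.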